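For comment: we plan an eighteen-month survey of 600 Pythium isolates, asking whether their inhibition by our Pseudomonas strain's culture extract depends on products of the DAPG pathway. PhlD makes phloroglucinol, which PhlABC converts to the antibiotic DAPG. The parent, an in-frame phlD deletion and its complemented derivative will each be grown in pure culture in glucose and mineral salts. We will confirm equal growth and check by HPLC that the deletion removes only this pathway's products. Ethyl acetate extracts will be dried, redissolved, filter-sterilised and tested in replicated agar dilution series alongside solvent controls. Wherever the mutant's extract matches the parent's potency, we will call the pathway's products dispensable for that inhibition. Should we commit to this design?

I need to work out whether the two extracts could match even when the pathway's products are needed for inhibition. The mutant retains PhlABC, so any outside phloroglucinol could restore DAPG. But where would it come from? Glucose and mineral salts supply none, and there is no neighbouring organism in a pure culture. Even if Pythium or the assay agar supplied some, a dried, filtered ethyl acetate extract should contain neither bacteria nor working enzyme. That route is closed.

Could the mutant compensate with another antibiotic? Deleting phlD frees malonyl-CoA, and I know that phloroglucinol influences pyoluteorin production in some pseudomonads. That would trouble me, except that the HPLC comparison is there to establish that only this pathway's products change. Equal growth and complementation cover differences in biomass and stray mutations. An invisible compound rising just enough to replace DAPG remains possible, but I have no reason to expect it.

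Saturation seems a more ordinary danger. If another inhibitor were present at ten times its effective concentration, both undiluted extracts would stop growth. The dilution series resolves this, though. If DAPG supplied 90% of additive activity, the mutant's curve would shift tenfold, and if it supplied half, twofold. A contribution of 10% would probably go unnoticed, but inhibition would then be essentially intact without it, which is what dispensable means. The claim does not require that the isolate be insensitive to DAPG.

Might the parent's extract simply lack DAPG through poor production or recovery? DAPG is ordinarily recovered in ethyl acetate and tolerates drying, and the HPLC check could not show its removal unless it were present to begin with. Phloroglucinol may be recovered less completely, but the question concerns this extract, so that does not undermine the answer. Solvent toxicity has its own control, and slow and fast isolates are each compared against themselves.

I am fairly confident that matching potency will mean what we intend, namely that these products are unnecessary for this extract's inhibition of that isolate. I would commit to the design unchanged.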